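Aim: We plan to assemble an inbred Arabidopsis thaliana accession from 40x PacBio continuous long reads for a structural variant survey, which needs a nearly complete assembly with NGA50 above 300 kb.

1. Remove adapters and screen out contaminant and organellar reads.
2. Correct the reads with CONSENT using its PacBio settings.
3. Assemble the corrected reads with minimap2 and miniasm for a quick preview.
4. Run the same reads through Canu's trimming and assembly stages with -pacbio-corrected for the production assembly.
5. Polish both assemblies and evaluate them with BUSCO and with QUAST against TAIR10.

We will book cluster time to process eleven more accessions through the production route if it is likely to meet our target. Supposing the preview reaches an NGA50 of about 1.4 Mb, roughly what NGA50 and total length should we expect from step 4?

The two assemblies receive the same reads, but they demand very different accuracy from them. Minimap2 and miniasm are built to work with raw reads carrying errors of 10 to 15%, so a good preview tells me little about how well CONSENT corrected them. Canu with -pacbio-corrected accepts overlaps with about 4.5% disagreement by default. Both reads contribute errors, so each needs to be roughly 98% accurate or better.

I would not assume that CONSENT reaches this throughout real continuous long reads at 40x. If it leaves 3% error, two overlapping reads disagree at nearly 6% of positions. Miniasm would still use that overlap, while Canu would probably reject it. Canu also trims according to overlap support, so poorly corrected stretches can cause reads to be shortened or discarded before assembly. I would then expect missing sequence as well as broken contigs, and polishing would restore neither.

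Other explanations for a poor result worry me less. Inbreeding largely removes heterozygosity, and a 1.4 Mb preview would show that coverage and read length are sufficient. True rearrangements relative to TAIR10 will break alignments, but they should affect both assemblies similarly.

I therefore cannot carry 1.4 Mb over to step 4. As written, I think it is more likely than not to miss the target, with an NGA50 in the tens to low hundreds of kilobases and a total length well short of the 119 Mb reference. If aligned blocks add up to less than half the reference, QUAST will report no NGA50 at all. This is a serious risk rather than a certainty, and residual error is only my best guess at what would cause it. What production route would avoid depending on that guess? Loosening Canu's overlap threshold might help, but it could also confuse repeat copies, and it would do little if CONSENT alters the reads in some other way that Canu handles badly. Canu's trimming and assembly stages were designed around the output of its own correction, so the simplest way to remove the mismatch is to let it do that work.

I would hold the booking and give Canu this accession's screened, uncorrected reads with -pacbio-raw. Even the full pipeline is not guaranteed to beat miniasm, so after polishing I would compare the two assemblies on NGA50 and on total length against the 119 Mb reference. I would then book the other eleven accessions on whichever route does better, provided that it is nearly complete and clears 300 kb.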